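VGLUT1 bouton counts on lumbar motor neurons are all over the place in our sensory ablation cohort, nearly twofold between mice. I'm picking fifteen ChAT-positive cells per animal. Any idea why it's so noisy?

Most likely you're sampling different motor neurons in each mouse. ChAT also labels gamma cells, which get almost no VGLUT1 input, and Ia input varies between pools. Stick to one segment and pool, and count large NeuN-positive cells with C-boutons, ideally 20 to 30 per mouse.

Next I'd suspect counting depth or staining. Use matched confocal stacks, stain groups together, count blind and normalise to soma perimeter or surface area.

To tell these apart, plot your existing counts against soma size, segment and batch. A cluster of small, nearly bare cells points to gammas. If controls tighten up but ablated mice don't, count parvalbumin-positive DRG neurons, as the ablation may be variably hitting proprioceptors. If your driver is Trpv1-Cre, include thoracic ganglia and score the median and lateral motor columns separately, since it catches some back muscle proprioceptors before birth and could selectively reduce median column boutons. If it's still noisy, label one pool by injecting CTB into its muscle.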